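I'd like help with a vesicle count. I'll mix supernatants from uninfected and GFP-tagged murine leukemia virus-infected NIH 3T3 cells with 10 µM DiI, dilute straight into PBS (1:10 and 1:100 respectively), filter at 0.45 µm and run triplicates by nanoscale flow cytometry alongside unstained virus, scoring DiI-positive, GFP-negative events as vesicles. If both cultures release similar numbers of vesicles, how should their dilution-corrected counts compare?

A DiI molecule entering supernatant is abruptly surrounded by water, in which it is barely soluble. Within moments it joins a vesicle, a virion, any serum lipoprotein or protein present, or other dye molecules. At 10 µM there are about 6 × 10^15 dye molecules per ml. As a rough estimate, 10^10 vesicles per ml taking up several thousand each would use only about 1%. Most of the dye ends up elsewhere, and even a small share could form enough aggregates to rival the vesicles.

Dilution into PBS removes none of this excess and offers no new membrane to enter. Aggregates persist and can grow while the tubes wait, and small ones pass through the 0.45 µm filter. At the laser, those bright enough to register are DiI-positive and GFP-negative, exactly like a vesicle. Self-quenching dims them but cannot be relied on to hide them. Unstained virus contains no dye, so it cannot reveal this background.

The unequal dilutions then matter. Stable particles formed during staining would dilute proportionally and inflate both corrected counts similarly, masking real differences. However, the dye now waits at 1 µM in one tube and 0.1 µM in the other, so further aggregation and losses to plastic and filter need not scale. Any fixed buffer or instrument background is also multiplied ten times more in the infected sample, tending to push its corrected count higher.

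Equal vesicle release therefore need not give equal corrected counts. Both are likely to be substantially inflated by non-vesicle particles, and even agreement could merely reflect equal dye input. The size and direction of any gap require a test. Process DiI in PBS and in unconditioned medium identically at both dilutions, remove excess dye by size exclusion or a density gradient, and compare the supernatants at the same dilution, within a range where counts fall linearly with dilution.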